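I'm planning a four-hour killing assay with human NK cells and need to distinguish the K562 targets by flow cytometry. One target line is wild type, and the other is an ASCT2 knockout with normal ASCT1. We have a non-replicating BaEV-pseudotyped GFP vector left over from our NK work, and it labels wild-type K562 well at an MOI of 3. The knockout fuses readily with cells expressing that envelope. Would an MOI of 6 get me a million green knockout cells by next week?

Probably not, and I would use a tracking dye. Human ASCT1 supports BaEV-driven fusion well but vector entry very poorly. Your usual dose works through ASCT2, and without it the effective titre may drop a thousandfold or more. Doubling the dose would probably leave you below 1% positive.

For four hours, stain both target lines identically and confirm that the dye leaves viability unchanged. If you later need a permanent label, use a VSV-G vector.

Should you need BaEV specifically, measure entry first, because that estimate comes from limited work in another cell type. Run a dose series on your knockout, wild-type cells and cells lacking both transporters, with identical handling and about 100 positive events per sample. Subtract the last group's background to obtain the positive fraction f. Calculate r = −ln(1 − f)/MOI, and predict within your tested doses using f = 1 − exp(−r × MOI).

The sorter input is yield/(f × recovery). With f = 0.002 and 50% recovery, your million cells would require sorting a billion.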